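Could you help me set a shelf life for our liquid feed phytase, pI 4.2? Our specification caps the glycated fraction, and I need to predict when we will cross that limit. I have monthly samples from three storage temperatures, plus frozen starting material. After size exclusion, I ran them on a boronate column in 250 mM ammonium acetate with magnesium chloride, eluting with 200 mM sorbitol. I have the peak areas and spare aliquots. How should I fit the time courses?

A boronate column's bound peak measures glycation only insofar as sugar is what holds the protein there. With an acidic enzyme, your salt and magnesium can retain unglycated molecules too, so the curves could cross your limit too early. Settle this before fitting.

1. Rerun the starting material and a heavily aged sample in 100 mM ammonium acetate, pH 8.6, without magnesium.
2. Try concentrations on either side, going as low as repeatability permits to minimize binding of the starting material. The suggested value rests on a single fungal enzyme, so yours may differ.
3. Raise sorbitol to 400 mM and verify that the bound area has plateaued. Incomplete elution could make shelf life look too long.
4. Obtain intact masses for both fractions. Add salt back only if substantial glycated phytase flows through. Look also for retained unglycated degradation products, which subtracting time zero cannot correct.
5. Remeasure the series as bound / (bound + flow-through), using blank-corrected 280 nm areas.

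Then fit each temperature's time course, including the measured starting value, and find where its upper confidence bound reaches your specification.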